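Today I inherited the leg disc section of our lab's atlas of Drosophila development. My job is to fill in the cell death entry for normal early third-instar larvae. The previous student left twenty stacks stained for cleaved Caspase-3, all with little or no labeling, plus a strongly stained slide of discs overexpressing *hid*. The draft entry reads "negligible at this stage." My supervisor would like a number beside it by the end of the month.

Ordinarily I'd count labeled cells and cite the *hid* slide as validation, but that slide only shows that the antibody detects forced death. In normal eye discs, Caspase-3 can be almost blank where anti-cleaved Dcp-1 picks out dying progenitors ahead of the furrow. That evidence is thin, and Dcp-1 is nearly blank in some hands too. I can't assume it carries over to legs, so I need my own marker comparison. Extra Caspase-3 stacks would just repeat any bias.

Both antibodies come from rabbit, so I'll split sibling discs between two tubes, trying Dcp-1 (Cell Signaling, Asp216) at 1:200. Leg discs have no morphogenetic furrow, so I'll survey entire stacks first, then define consistent anatomical regions to avoid averaging away a local patch. Holding imaging settings and threshold steady, I'll divide positive pixels by total pixels in each projected region. If signal appears, I'll see whether it disappears when *reaper*, *hid* and *grim* are knocked down there together.

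Should both tubes come up empty, the entry will say that neither marker detected much under our conditions.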